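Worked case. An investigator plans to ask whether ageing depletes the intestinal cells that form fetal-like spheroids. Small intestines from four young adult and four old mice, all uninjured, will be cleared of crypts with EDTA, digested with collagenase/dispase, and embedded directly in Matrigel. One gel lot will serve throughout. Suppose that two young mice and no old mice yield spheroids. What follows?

Variation between matrix batches can be dismissed, since both groups share a lot.

The weakness lies in reading failure to grow as absence. An assay detects only the cells that it manages to start, and resting cells may need to spread on a surface first, possibly because this mimics damage.

Immediate embedding omits that stage, and only about a third of adult mice yield spheroids this way. Two successes against none could easily be chance, so a claim of depletion would be unsupported.

The comparison requires cells to attach before they are covered, which normally makes most or all animals productive. Spread each washed digest in 250 µL liquid EGF/Noggin/R-spondin medium over 150–200 µL set Matrigel per well of a 24-well plate. Incubate for one hour at 37°C, remove the liquid gently, and overlay with 100–150 µL Matrigel. Seed equal cell numbers, confirm that the young controls grow reliably, and then compare spheroid counts per mouse.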